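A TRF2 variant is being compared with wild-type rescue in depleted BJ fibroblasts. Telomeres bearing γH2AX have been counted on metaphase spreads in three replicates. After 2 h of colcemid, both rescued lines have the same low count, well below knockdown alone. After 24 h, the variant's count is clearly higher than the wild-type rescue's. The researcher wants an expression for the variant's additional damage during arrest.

Calling the whole 24 h count mitotic would wrongly include foci that cells brought with them. To remove these, write the mean spread count after arrest time t as

S(t) = I + M(t),

where I is inherited damage and M(t) is damage acquired in mitosis. It follows that

S(24) − S(2) = M(24) − M(2).

The difference recovers the full mitotic contribution when M(2) is near zero, as expected with the normal onset at about four hours. Certain TRF2 substitutions appear to advance that onset. They raise S(2), and only direct scoring of interphase nuclei can then indicate which term grew.

Here, however, S(2) is equally low in both rescued lines. There is no early excess to allocate, and the variant's defect still requires prolonged arrest. The ordinary calculation therefore applies:

Additional mitotic damage = [S(24) − S(2)] for the variant − [S(24) − S(2)] for wild-type rescue.

Evaluate this within each replicate, and report the mean of the three values with its uncertainty.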